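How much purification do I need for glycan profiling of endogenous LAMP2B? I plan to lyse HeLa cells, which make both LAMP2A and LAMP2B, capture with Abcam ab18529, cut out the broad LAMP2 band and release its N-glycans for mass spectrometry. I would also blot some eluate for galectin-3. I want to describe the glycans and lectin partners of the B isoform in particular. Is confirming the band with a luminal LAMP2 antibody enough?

No, you need a blot specifically for LAMP2A. Ab18529 precipitates substantial LAMP2A from lysate of at least one human line, so check your own lot in HeLa. The isoforms run together, your luminal antibody sees both, and released glycans carry no record of their source. If the antibody grips LAMP2A directly, better solubilization would not be expected to separate them either.

Divide one lysate equally among ab18529, anti-LAMP2A ab18528 and matched IgG. Probe the input and each eluate for LAMP2A and galectin-3. More LAMP2A in the ab18529 lane than in the IgG lane means that your preparation is a mixture.

In that event, I would start by attempting the purification from cells missing LAMP2A alone. Verify that their input retains LAMP2B and galectin-3. Galectin-3 that still exceeds background gets there without LAMP2A.

Run this blot before booking the spectrometer. If it shows a mixture, label the glycans as coming from material containing both isoforms, and give galectin-3 to neither isoform while it appears in both pulldowns.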